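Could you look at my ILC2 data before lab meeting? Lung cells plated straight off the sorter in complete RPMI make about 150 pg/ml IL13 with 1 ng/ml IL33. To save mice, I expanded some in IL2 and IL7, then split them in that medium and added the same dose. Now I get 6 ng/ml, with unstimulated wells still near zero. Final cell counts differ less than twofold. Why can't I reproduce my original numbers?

The likeliest reason is that your second assay contains IL2 and IL7 and your first didn't. Both activate STAT5 and synergise strongly with IL33 in ILC2s, so splitting the cells in expansion medium changed the stimulus. They induce little IL13 on their own, which is why your unstimulated wells still look clean. A fortyfold increase is plausible, and both results can be right.

Cell state may contribute too. Expanded ILC2s are larger and primed to secrete, whereas fresh ones are recovering from digestion and sorting. Cell number explains less than twofold, leaving at least a twentyfold difference per cell.

You can separate these without more mice. Wash the expanded cells three times, rest them for about four hours in complete RPMI, and plate equal numbers, ideally at your original density. Give them no cytokine, IL2, IL7 or both at your expansion concentrations, each with and without 1 ng/ml IL33, in triplicate. Include unwashed cells as the positive control and harvest at your original time point. Check viability at harvest, and also sample at 24 hours if the assay runs longer, because ILC2s deprived of these cytokines can die and mimic a weak response.

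If washing drops IL13 towards 150 pg/ml and adding the cytokines back restores it, the medium explains the gap. If it stays high, try an overnight rest. A response that survives that suggests lasting priming, and you'll need fresh cells for claims about ex vivo responsiveness. At your next planned sort, add a few wells with IL2 and IL7 to test the converse. For routine work, I'd wash expanded cells, add back a fixed 10 ng/ml IL7, and titrate IL33 from 0.01 to 30 ng/ml to find a submaximal dose.

For lab meeting, label the datasets "fresh, IL33 alone" and "expanded, IL33 with IL2 and IL7", plot IL13 per cell, and present synergy as the explanation you're about to test.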